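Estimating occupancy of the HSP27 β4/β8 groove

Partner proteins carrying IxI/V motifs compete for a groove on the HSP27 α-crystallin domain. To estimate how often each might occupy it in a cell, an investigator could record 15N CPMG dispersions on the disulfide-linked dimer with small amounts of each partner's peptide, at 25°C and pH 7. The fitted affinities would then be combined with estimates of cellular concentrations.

Well below saturation, occupancy varies inversely with Kd, so an error in affinity passes straight into the estimate. The customary dispersion model equates free and bound R2. For IxI/V binding to this domain, it fits well and yields accurate shift differences, but its Kd exceeds the titration value about tenfold. Predicted occupancy can therefore be up to ten times too low. Exchange among bound conformations is a plausible, though unconfirmed, cause.

Each affinity should be checked by an HSQC titration carried to approximately 95% saturation. A discrepancy, together with groove resonances that remain weak, calls for a revised fit. First verify the concentrations, because unavailable peptide also reduces the amount of complex. Next insert the titration Kd into Kd = (P − C)(L − C)/C, where P and L are total sites and peptide, and take the smaller root for the complex, C. Finally, constrain the bound population to C/P and optimise bound R2.

The revised fit describes the dispersions about equally well but no longer measures affinity. Calculate occupancy from the titration Kd.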